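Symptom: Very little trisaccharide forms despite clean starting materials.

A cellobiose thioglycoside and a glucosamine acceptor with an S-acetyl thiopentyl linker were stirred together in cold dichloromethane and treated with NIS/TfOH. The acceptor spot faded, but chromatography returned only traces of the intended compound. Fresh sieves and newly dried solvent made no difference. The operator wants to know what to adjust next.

Likely cause: The linker's thioester is exposed to active promoter. Reaction at its sulfur is suspected, though unproven. Substituting p-TolSCl/AgOTf in the same premixed procedure can fail just as badly.

Remedy: Preactivate the donor, which can lift the yield from traces to roughly 70%. All equivalents refer to donor.

1. Keep the acceptor in a separate vial.
2. Stir donor (0.1 M in dry dichloromethane) with 4 Å sieves for 30 minutes.
3. At −78 °C, introduce AgOTf (3 equivalents) in 1:1 ether/dichloromethane. Wait five minutes, then add p-TolSCl (1.0 equivalent). Any excess endangers the linker.
4. Verify complete donor consumption by TLC.
5. Trickle in the acceptor (0.9 equivalent) and raise the temperature to −20 °C over one hour.
6. After the acceptor disappears, add diisopropylethylamine and filter through Celite.

Verification: Loss of acceptor does not establish coupling. Look for the correct mass and S-acetyl resonances near 2.3 ppm (proton) and 195 ppm (carbon).

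Fallback: If the activated donor is too short-lived, install the sulfur after glycosylation.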